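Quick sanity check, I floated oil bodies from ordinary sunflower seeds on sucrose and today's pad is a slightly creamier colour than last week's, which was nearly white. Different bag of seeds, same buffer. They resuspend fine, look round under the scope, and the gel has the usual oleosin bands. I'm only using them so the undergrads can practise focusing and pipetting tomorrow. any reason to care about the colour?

No, they're fine to use. Seed lots differ in their traces of carotenoids and other pigments, so a new bag can easily shift the pad from white to cream. Round droplets that resuspend well and show the usual oleosin bands are all you need.

Keep them in the fridge overnight and don't freeze them, as that can make them coalesce. They'll float up by morning, so invert the tube gently before aliquoting, and remind the students to mix before each sample.

Try a 1:50 or 1:100 dilution in your buffer beforehand to get a field where individual droplets are easy to see. They rise against the coverslip, so anyone who is lost can find its edge and focus just beneath the glass.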